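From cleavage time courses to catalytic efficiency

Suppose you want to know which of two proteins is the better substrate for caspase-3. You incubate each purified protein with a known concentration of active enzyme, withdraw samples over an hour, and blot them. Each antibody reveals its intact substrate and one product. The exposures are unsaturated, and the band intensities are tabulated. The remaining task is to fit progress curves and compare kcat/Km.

The fit requires molar fractions, which these intensities may not supply. Even after denaturation, an antibody can detect substrate and product very unequally, although both contain its whole epitope. An underdetected product makes cleavage look slow and could reverse your ranking. Evidence for this bias is qualitative and comes from one protein, so measure it for each substrate.

Run dilutions of a partial digest on paired gels, staining one with Coomassie and blotting the other. Confirm band identities by mass spectrometry. Within both linear ranges, calculate each form's response as r = W/(C/M), where W is blot intensity, C is stain intensity for the same load, and M is mass calculated from sequence. Differences in dye binding make r approximate.

Divide every time-course intensity by its own r. The uncleaved fraction is then corrected substrate divided by corrected substrate plus corrected product. Verify this against a separate stained digest. With substrate well below Km, fit that fraction to exp(−kt) and divide k by the active enzyme concentration to obtain kcat/Km.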